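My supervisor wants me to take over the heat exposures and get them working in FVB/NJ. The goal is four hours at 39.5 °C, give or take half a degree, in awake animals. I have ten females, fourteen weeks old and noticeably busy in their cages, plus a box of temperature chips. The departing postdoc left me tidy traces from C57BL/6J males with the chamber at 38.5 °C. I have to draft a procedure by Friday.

Those traces tell me what the chamber does to B6 males. Another strain could need much less heat: C58/J reaches the same target in air five degrees cooler, and goes over 40 °C at the B6 setting. I don't know where FVB/NJ falls, and I'm changing sex and age too. The decision that matters most is to start well below 38.5 °C.

Could baseline readings save me the trouble? No, because C58/J rests cooler than B6 and overheats anyway. All that running around makes me more cautious, though the link between activity and overshoot is untested.

Here is my draft.

1. I'll clear the increments and stopping rules with our vet, since they are precautions, and implant the chips at least three days early.
2. I'll put two or three mice in at 33.5 °C, with humidity around 30%.
3. I'll read each chip every five minutes until the numbers stop moving, then never leave more than twenty minutes between checks.
4. Only when they have settled below target will I add 0.5–1 °C. I won't jump by the whole shortfall, as body and air temperature needn't rise in step.
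5. I'll back off as the warmest mouse nears 40 °C. One that hits 40.5 °C or looks distressed comes straight out for cooling.
6. Every mouse, including later unheated controls, gets 0.5 ml of saline at the start, at two hours and at four.
7. I'll finish with twenty minutes apiece at 32 °C, 28 °C, 23 °C and room temperature, because sudden cooling risks rebound hypothermia.
8. I'll adopt a setting once it keeps each pilot mouse in range for the full exposure.

Beside the final number I'll record strain, sex, age, chamber and humidity, and note that the readings were subcutaneous, so the next person knows when to recheck it.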